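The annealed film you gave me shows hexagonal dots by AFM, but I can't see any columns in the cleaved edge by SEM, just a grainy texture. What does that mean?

Most likely it just means the cleaved edge isn't showing the structure, so the columns may well be there. The two blocks usually look almost identical in SEM, and a room temperature cleave can tear and smear the polymer. A metal coating can add grain of its own. That said, AFM only sees the surface, so the dots alone don't prove that columns run right through.

I'd try again on a spare piece. Assuming the film is PS-b-PMMA:

1. Scribe the back, chill it in liquid nitrogen and snap it cold. Let it warm under dry nitrogen to avoid condensation.

2. Remove the PMMA after cleaving. Expose it to 254 nm UV, ideally under vacuum or nitrogen (about 25 J/cm² is a common dose), soak it in glacial acetic acid for 10 to 20 minutes, then rinse with water and dry.

3. Check from above that the dots have become open pores, which confirms the treatment worked.

4. Image the edge at 1 to 3 kV with the in-lens detector and a short working distance, either uncoated or with 1 to 2 nm of iridium or platinum. Focus nearby and capture a fresh area, because the beam damages polymer quickly.

5. Tilt 10 to 20 degrees from edge-on, so you can follow individual surface pores down into the film.

Channels reaching the substrate confirm upright cylinders. Channels that stop or turn sideways suggest that only the top is upright, which calls for a thinner film or a better matched neutral layer. Rounded, isolated domains suggest spheres, which also give hexagonal dots. Judge from several areas, since the fracture can wander out of a perfectly good column.

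If it's still unclear, alumina infiltration followed by oxygen plasma turns the PMMA domains into a replica that is much easier to image. GISAXS is the alternative if you need to keep the film intact.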